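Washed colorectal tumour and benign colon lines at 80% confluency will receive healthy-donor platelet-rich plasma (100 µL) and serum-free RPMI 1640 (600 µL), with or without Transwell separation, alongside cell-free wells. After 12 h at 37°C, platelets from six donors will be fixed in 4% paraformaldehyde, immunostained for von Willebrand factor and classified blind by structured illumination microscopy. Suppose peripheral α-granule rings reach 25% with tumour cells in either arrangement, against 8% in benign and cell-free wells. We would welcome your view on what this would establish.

Granule imaging is normally done on fresh, anticoagulated platelets, and it relies on their staying intact, separate and close to their resting state until fixation. Yours will spend 12 hours in warm culture medium, where they age faster than in storage at 22°C, and that could move granules. But the benign and cell-free wells get the same time, temperature and medium, and both give 8%. Incubation may contribute to that baseline, or make platelets more responsive, but it cannot triple the frequency in tumour wells unless something about those cells also matters.

The other property to examine is anticoagulation. You dilute the plasma sevenfold into a medium containing calcium, and tumour cells can supply tissue factor, so thrombin might form and cross the membrane. However, RPMI contains only about 0.4 mM calcium. With ordinary citrated plasma, roughly 2 to 3 mM citrate would remain against roughly 0.7 mM total calcium, leaving too little free calcium for efficient coagulation. Standard EDTA plasma should also retain enough chelator. Substantial thrombin generation would tend to give clots and centralised or emptied granules, which fits poorly with individual platelets showing peripheral rings. I therefore think this an unlikely explanation.

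Your result would establish that these tumour cultures increase peripheral α-granule rings in healthy platelets about threefold in vitro, that the benign cultures do not, and that direct contact is unnecessary, given the usual 0.4 µm membrane that retains platelets. The natural reading is a diffusible influence from the tumour cells. Whether that is a protein, small vesicles or a metabolic change in the medium remains open, as does whether the same process operates in patients. Testing and fractionating conditioned medium would be the sensible next step.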